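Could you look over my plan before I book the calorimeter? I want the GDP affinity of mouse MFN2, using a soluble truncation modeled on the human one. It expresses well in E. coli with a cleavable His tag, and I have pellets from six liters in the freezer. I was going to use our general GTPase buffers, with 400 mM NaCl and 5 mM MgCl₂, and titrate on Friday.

Change your buffers before thawing anything. In that recipe, human MFN2 retains bacterial nucleotide and emerges largely dimeric, leaving few sites to titrate. Mouse protein may well behave similarly, but the evidence covers only one human construct and its mutants.

1. Keep magnesium out until gel filtration. Until then, work at 4 °C and pH 7.5 with 2.5 mM β-mercaptoethanol.
2. Lyse in 50 mM HEPES, 1 M NaCl and 30 mM imidazole, with PMSF and DNase I.
3. Wash the Ni-NTA resin with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then raise imidazole to 300 mM.
4. Cleave overnight while dialyzing against 20 mM HEPES and 800 mM NaCl. Remove the protease and repeat Ni-NTA.
5. Gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, without DTT.

Before Friday, confirm a stable monomer by light scattering, and check a denatured aliquot for nucleotide by HPLC. If it is empty, titrate 80 µM protein with 1–2 mM GDP.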